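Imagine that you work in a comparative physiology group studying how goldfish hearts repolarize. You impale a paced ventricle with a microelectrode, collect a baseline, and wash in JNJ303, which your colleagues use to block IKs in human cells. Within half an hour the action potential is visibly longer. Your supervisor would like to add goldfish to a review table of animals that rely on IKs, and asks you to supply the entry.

Before you credit IKs, show that the drug lengthens late repolarization and acts more strongly once IKr is blocked. A drug's label may not survive a change of species. JNJ303 hardly touches the zebrafish IKs channel, yet it lengthens zebrafish action potentials, probably through another target. Your goldfish could mislead you in the same way.

Start by measuring action potential duration, or APD, at 25, 50, 80 and 90% repolarization, averaging about ten beats. Do this at baseline and at 10, 20 and 30 minutes. Run untreated hearts on the same schedule, since drift can rival a small drug effect.

Now comes the first major check. Subtract APD25 from APD80 in each heart. That estimates phase 3 in milliseconds, and IKs block should increase it. If both durations rise equally, the delay happened early. Also divide APD25 by APD80. This ratio should fall as the waveform becomes more triangular.

Because IKr block produces that shape too, you need the second major check. Give 10 µM E4031 for 30 minutes, confirm a steady new baseline, and add your drug with E4031 still present. The heart now depends more on whatever IKs it has, so the percentage prolongation should grow.

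Finally, voltage clamp oocytes expressing goldfish Kv7.1, both with and without goldfish KCNE1, because native channels may lack that subunit. Measure the potency of your blocker and of any activator you plan to use.

Put goldfish in the table when waveform, reserve and channel results agree. An early delay with unchanged phase 3 suggests another target, while APD80 alone leaves the current unassigned. These expectations come from limited work in adult zebrafish and may not transfer, so confirm that E4031 works in your preparation and use enough hearts to detect a small late effect.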